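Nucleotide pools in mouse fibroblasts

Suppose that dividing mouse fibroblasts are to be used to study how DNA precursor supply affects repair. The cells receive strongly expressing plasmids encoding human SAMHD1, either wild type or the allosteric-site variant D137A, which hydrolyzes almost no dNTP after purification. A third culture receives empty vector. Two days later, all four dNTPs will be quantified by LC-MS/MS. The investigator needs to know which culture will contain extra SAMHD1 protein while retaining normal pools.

None of these cultures can be trusted to do so. Add one expressing the catalytic-site mutant D207N, and match its protein level to the others by immunoblot.

D137A disrupts activation but leaves the catalytic residues in place. When overexpressed, it can lower dNTPs despite its inactivity in a tube, so expect pools between those of vector and wild type. High enzyme concentration or plentiful GTP might compensate for weak activation, although this is untested. Neither would repair an active site.

For each nucleotide, calculate the retained depletion:

R = (vector − mutant) / (vector − wild type)

Zero indicates no depletion, and one indicates wild-type depletion. Estimate uncertainty from independent transfections, and confirm that D207N lies near zero. Because synthesis and consumption also shape pools, R is not a fraction of catalytic rate. If D137A exceeds zero, reduce its expression and see whether the depletion fades.

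The evidence from human cells is limited and varies between laboratories. Establish the ranking in a fibroblast pilot, and verify it by single-nucleotide incorporation before starting the repair experiments.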